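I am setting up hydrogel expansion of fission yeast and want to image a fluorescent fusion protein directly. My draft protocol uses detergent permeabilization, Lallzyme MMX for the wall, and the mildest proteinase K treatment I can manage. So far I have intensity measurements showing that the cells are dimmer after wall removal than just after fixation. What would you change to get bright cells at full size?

Plan the two digestions as a single budget of proteolysis. Lallzyme has a little protease activity, so your measurements might suggest adding PMSF. However, when proteinase K is minimal, that activity appears to provide some of the cutting that lets a cell expand. Inhibit it and you may get misshapen cells, or ones that reach half the intended width or less.

Make these changes instead.

1. Move from fixation and washing to Lallzyme with no detergent and no inhibitor. Unpermeabilized cells lose little fluorescence here, perhaps because the enzyme has poorer access to the tag.
2. Include 0.05% fresh glutathione during gelation to limit radical damage. Higher amounts just soften the gel.
3. Measure your proteinase K activity by tyrosine release from casein, then use an effective 3 U/ml for 30 minutes at 37°C.

Expect to keep a little under half the starting signal. The inhibitor warning rests on limited evidence, so judge your own preparation by whether cell width and nuclear diameter each rise about fivefold. Retitrate proteinase K whenever you alter wall digestion.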